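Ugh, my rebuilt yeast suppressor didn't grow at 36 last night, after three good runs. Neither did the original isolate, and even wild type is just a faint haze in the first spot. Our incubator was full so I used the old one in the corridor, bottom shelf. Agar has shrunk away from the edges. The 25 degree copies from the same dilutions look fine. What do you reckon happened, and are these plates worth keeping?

My bet is that the corridor incubator ran too hot and dried the plates as well. Wild type should grow well at 36, and the good 25 degree copies clear your cells and dilutions, so this run says nothing against your suppressor. A bottom shelf often sits right over the heater and can be several degrees above the display. Drying alone, from a fan or thin plates, is the runner-up.

The plates aren't worth keeping as data. Photograph them, note which incubator you used and bin them, since anything that grows later has had an unknown heat and osmotic stress. Keep the 25 degree copies as a source of cells.

For the repeat, I'd do this.

1. Book space in your usual incubator, ideally on the shelf that gave the three good runs, because one degree matters for a ts strain.
2. Spot fresh cultures on plates of about 25 to 30 ml, including wild type, the ts parent, the original isolate and the rebuilt strain. Make a 25 degree copy again.
3. Incubate them inverted in a loosely closed bag or box, in short stacks, and photograph at the same times as before.

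If you have to use the old incubator, first leave a trusted thermometer in a flask of water where the plates sat for a few hours. A reading around 39 or above would explain the failure. If it reads 36, suspect drying or overnight swings, which a min/max thermometer will catch. Then use a middle shelf, set it by the measured temperature and add a tray of water.

Should wild type fail again at a verified 36, pour a fresh batch of medium, but I expect you'll get your earlier result back.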